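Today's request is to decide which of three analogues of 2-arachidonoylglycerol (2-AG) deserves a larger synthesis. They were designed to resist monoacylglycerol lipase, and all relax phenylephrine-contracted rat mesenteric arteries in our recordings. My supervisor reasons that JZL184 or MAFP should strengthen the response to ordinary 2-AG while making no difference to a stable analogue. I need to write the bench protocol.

If the blocker itself slackens the vessel, even a stable analogue will look potentiated, and I might discard our best molecule. That argues against a generous micromolar dose. Forty minutes with 300 nM JZL184 or 30 nM MAFP should boost ordinary 2-AG, since covalent blockade keeps accumulating. Where direct relaxation begins is not well established, so I'll watch contracted segments given only blocker or solvent over the full recording period, and back off if the blocker weakens them. Once tone holds and 2-AG is enhanced, I can compare the analogues.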